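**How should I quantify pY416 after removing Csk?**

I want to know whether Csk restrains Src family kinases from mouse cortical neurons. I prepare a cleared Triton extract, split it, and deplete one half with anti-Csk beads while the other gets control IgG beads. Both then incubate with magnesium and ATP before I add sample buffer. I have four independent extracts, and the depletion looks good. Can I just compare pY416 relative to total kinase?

Blotting the whole sample is the standard approach, and its weakness is that it averages over every kinase pool. That matters when Csk is knocked down in living neurons, where unchanged internal kinase can probably hide activation at the plasma membrane. There you would biotinylate the cell surface, lyse without SDS, and compare streptavidin-bound pY416 with input.

You removed Csk after making the extract, however. Your reaction takes place in a mixed solution, with no separate plasma membrane and perinuclear compartments, so the whole reaction is what you want to measure.

Go ahead as planned. Stop paired reactions at the same time, load them on one gel within the linear range, and probe for pY416 and total Src and Fyn. Normalize pY416 to total kinase, which also accounts for any lost on the beads. Divide each depleted value by its IgG partner, then test the four log ratios against zero. Describe the outcome as Src family phosphorylation in extracts, since the antibody recognizes both kinases.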